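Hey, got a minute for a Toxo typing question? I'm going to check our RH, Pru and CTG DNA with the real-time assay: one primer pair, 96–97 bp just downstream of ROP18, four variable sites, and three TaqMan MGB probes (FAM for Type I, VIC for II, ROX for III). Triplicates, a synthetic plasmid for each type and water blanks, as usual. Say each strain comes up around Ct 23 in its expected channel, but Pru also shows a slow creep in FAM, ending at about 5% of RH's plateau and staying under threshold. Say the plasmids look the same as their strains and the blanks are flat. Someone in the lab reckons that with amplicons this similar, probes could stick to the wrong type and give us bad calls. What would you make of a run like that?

I'd call that a good run: RH is Type I, Pru is Type II and CTG is Type III at this locus.

Your labmate is right that a probe can bind a near-matching amplicon a little, and that's probably what the FAM creep is, though slight bleed-through from VIC could look similar. To give you a bad call, though, the wrong probe would have to produce a real amplification curve that crosses threshold and makes the type ambiguous. Yours reaches about 5% of a true FAM signal and stays below threshold, even with plenty of product by the end of a Ct 23 reaction. MGB probes are short, so a single mismatch costs them a lot of binding stability, which is why you get such a wide gap.

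The Type II plasmid is the useful comparison. It contains only the Type II sequence and shows the same creep, so that trace is just what Type II looks like in this assay, and there's no need to suspect RH in your Pru. The flat blanks give no sign of contaminated reagents either.

I'd record all three as their expected types, score Pru as VIC-positive and FAM-negative, and note that its faint FAM background matches the plasmid control. Then go ahead and use the DNA.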